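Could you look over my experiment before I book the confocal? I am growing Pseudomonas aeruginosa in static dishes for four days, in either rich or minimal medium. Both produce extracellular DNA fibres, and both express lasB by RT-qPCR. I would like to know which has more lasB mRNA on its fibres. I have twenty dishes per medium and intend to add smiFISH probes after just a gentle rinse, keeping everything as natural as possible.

A quick run would probably suggest that neither medium puts lasB on the fibres, and that could be a false negative. Probes cannot readily pair with RNA that is still complexed with matrix DNA. You will have to sacrifice some of that DNA.

Spend your first dishes on finding out how much. For each medium, compare buffer alone with 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, supplying magnesium and calcium. Allow 30 minutes at 37°C, rinse, and continue with your formamide equilibration, overnight hybridisation and DNA stain.

Score probe brightness and fibre continuity together. Useful labelling is most likely between 0.05 and 0.1 mg/mL, while several times more enzyme can dissolve a specimen. Select the smallest dose that works in both media.

Then run the comparison with that dose and a single enzyme lot, including equally digested scrambled-probe and knockout controls. Save undigested dishes to show native structure. Describe any difference as one in accessible transcript. If no shared dose suits both media, avoid ranking them by brightness.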